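## Day 1 is an unsafe baseline on its own

Aging experiments in C. elegans often compare day 1 adults with one old group on one stressor, assuming that resistance falls steadily. That assumption is unsafe, because resistance can rise before it declines. On acute juglone, it peaks near day 3, and day 1 adults survive worse than day 12 adults. Comparing only days 1 and 12 suggests that aging improves resistance and misses the decline.

## Sample several ages and stressors

Stagger synchronized cohorts at 20°C to reach days 1, 3, 5, 8 and 12 together. A workable way to prevent internal hatching is 25 µM FUdR from adulthood. Use at least three biological replicates of 20 worms per age, and run these plate assays in parallel:

- On fresh 240 µM juglone, score survival hourly.
- On 2 mM paraquat with 25 µM FUdR, score daily.
- At 37°C, score hourly for 8 hours.

Analyze hourly assays by repeated measures ANOVA and paraquat by log-rank test, then compare age rankings across stressors.

Repeat days 1 and 2 without FUdR for juglone and heat. The juglone rise between these days occurs either way, but FUdR can improve heat survival and, at high doses from larval stages, mask an early decline.

## Why resistance might rise

Survival depends on both internal dose and defenses. Day 1 adults may absorb more juglone through a newly molted cuticle or faster feeding, though this is untested. Alternatively, defenses may really strengthen: an early rise in peroxide resistance persists with impaired feeding and depends on SKN-1 and autophagy. Sampling several ages and stressors works under either explanation.

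## Where it applies

The juglone pattern holds in plate assays of N2 worms aged at 20°C on FUdR. Under those conditions, paraquat resistance also peaks near day 3, without the unusual day 1 sensitivity, and day 1 remains a valid baseline for salt, anoxia and 37°C heat. In liquid assays of worms aged at 25°C on FUdR, resistance can climb until about day 6 at 42°C and day 10 in severe peroxide. For other conditions, treat the peak age as unknown.

## Choose your baseline

Results differ between labs, so pilot the age series in your own assay before reducing it to two groups. Keep day 1 if it is at the peak, and report conditions separately if FUdR changes the ranking.

By default, sample several ages, cross-check with different stressors, and measure decline from each assay's own peak.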